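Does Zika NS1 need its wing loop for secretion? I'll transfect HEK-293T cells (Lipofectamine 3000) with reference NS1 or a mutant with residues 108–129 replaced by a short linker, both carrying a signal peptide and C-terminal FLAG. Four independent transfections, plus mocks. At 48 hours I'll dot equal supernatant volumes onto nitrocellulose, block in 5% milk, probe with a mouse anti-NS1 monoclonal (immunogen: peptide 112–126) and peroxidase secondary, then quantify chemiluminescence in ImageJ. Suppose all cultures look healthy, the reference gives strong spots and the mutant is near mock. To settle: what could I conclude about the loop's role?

A dot blot reports how much antibody binds, so it measures secreted protein only when both variants carry the epitope. This monoclonal was raised against residues 112–126, which lie entirely within the 108–129 stretch I am replacing. The mutant therefore lacks the binding site and should read near mock even if it is secreted perfectly well. Healthy cultures and four transfections cannot help, because every replicate has the same blind spot.

I could conclude that reference NS1 reaches the medium, but nothing about whether secretion needs the loop.

Both constructs carry C-terminal FLAG, so I'll probe with anti-FLAG instead, using supernatant dilutions to stay in the linear range. I'll also run matched lysates and supernatants on an anti-FLAG western to confirm expression and size, then compare the fraction secreted. Similar fractions would mean the loop is dispensable for secretion in these cells. Mutant that is plentiful in lysate but scarce in medium would mean the replacement impairs secretion, possibly through misfolding.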